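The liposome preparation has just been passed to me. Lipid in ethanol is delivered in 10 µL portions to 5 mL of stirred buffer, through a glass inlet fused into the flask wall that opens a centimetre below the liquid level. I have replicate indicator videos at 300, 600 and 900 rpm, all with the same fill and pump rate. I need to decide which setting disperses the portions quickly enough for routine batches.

The inlet is fixed and submerged, so my feed never falls. If I were dripping from above, a few centimetres of height could rival doubling the rpm, and I would have to test height and speed together. Here every portion enters the bulk at the same place, and the existing speed series answers the question. I'll time the approach to 95% uniformity in each video, compare the means against replicate scatter, and take the lowest adequate speed. Then I'll confirm liposome size, polydispersity and yield.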